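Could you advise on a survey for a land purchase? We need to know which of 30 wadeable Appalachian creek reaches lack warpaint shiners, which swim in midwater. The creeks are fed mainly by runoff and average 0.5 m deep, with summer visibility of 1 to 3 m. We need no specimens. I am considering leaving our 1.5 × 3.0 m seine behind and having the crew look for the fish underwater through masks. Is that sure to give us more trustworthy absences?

An absence gets recorded either because the fish isn't there or because the survey missed it, and a small seine can miss a lot. In mostly clear, spring-influenced wadeable streams, snorkeling typically detects open-water minnows and smallmouth bass two to three times as often. If you only seine, you risk writing off occupied reaches.

But no, it isn't sure to work for you. Your species and your runoff-fed creeks differ from those where the advantage is known. Snorkeling is the first thing to try, and you can check it this way.

1. Measure horizontal visibility with a Secchi disk at each visit. Snorkel above 1 m, and use capture otherwise or where the reach is too shallow.
2. Cover 100–200 m between 0800 and 1800 hours with one or two observers, according to width. Move upstream at about 2 m per minute through all wadeable habitat, walking slowly and scanning the bed where a mask won't submerge.
3. Because the purchase hinges on absences, use both methods twice at 10–15 reaches likely to hold shiners. Alternate which goes first, and confirm some identifications by capture.
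4. Include several reaches with 1–1.5 m visibility. In spring-influenced streams the seine also detects less in murkier water, so a poor view doesn't establish that the net is better. Snorkeling may stay ahead to about 1 m, but the evidence there is thin.
5. Allow for remaining misses. One workable design is two visits per reach in the season, with an occupancy model in which detection depends on method, clarity, depth, depth squared, velocity and temperature. Let habitat effects vary by method, and add region if you span several.

Bring the seine this season. If snorkeling wins only in clearer water, raise your visibility cutoff, and if the seine wins or finds shiners that the observers miss, keep it in the survey.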